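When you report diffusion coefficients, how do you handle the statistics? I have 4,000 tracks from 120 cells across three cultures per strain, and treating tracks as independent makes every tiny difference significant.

Treat the culture as the independent unit, so n is three per strain. Tracks share a cell and cells share a culture, which is why pooling them gives misleadingly small p values.

1. Estimate D for each track using identical settings, for example a minimum of ten frames and a fit to the first four MSD points.
2. Take the median for each cell, then average the logs of those medians within each culture, since D is usually skewed.
3. Compare the culture values with Welch's t test, or a paired test if the strains were grown and imaged together on each day. For several strains against one control, use ANOVA with Dunnett's test.
4. Report the fold change with its 95% confidence interval, plus the numbers of tracks, cells and cultures.
5. Plot cells as faint points with the culture means on top.

A mixed model on log D, with cells nested within cultures, is useful if sampling is very uneven or you need covariates such as cell size. Use a small-sample correction such as Kenward-Roger. Avoid Mann-Whitney here, because three against three can never reach a two-sided p below 0.05.

If the interval is too wide to answer your question, plan a further set with five or six cultures per strain. Extra cultures will help much more than extra tracks.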